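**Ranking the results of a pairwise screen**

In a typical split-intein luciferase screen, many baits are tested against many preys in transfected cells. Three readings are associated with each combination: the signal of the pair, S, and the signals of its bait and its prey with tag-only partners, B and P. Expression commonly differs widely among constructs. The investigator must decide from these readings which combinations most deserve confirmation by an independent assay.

Measure the background trend before ranking anything. Background may climb far more slowly than B × P, in which case dividing by that product penalizes well-expressed pairs and ranks little better than raw light. Include dozens of presumed non-interacting pairs in the same experiment, covering the candidates' range of B × P. Fit log S = α + β·log(B × P) to these pairs only, estimating both coefficients for each screen. Then order candidates by their height above the line, log S − α − β·log(B × P), with the largest first.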